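Whatever an inhibitor does on the side gets booked to its advertised target. Today's reading supplied a yeast example. Guanidine is used to inhibit the chaperone Hsp104, but at room temperature the customary dose can stall colony growth, possibly by disturbing sterol synthesis. Without deleting the gene, I might decide that growth needs Hsp104.

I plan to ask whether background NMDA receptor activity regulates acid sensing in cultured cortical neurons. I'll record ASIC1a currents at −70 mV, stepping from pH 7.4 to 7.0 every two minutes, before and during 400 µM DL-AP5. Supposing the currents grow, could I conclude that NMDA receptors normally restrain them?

I too would be inferring a protein's job from one drug at one dose, although a second action on the readout could produce the whole result. DL-AP5 is my guanidine, and current is my colony growth. In my case the second action is established: L-AP5, like glutamate, directly potentiates ASIC1a near pH 7.0. The currents should grow without any NMDA receptors, so I could be inventing a regulatory pathway.

I can't trust a lower dose to be inert, but I can drop the offending isomer. I'll use 50 µM D-AP5, match pH within 0.02 units, and test L-AP5 separately. Enlargement with L-AP5 alone would point to the direct action. If this leads on to oxygen-glucose deprivation, I'll include ASIC1a knockout cultures before interpreting any failed protection, since even clean blockers can raise glutamate there and worsen ASIC-dependent death.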